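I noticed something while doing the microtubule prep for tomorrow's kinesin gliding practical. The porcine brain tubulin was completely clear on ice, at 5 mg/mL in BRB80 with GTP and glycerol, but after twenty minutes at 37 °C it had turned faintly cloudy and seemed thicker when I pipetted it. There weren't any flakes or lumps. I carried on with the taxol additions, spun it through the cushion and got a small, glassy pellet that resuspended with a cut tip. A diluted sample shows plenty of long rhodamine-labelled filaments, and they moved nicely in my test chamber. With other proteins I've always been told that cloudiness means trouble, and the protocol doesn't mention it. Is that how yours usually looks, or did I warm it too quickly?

That is exactly how a good prep should look, and you didn't warm it too quickly. Microtubules scatter much more light than free tubulin dimers, so a 5 mg/mL solution turns faintly cloudy as it polymerises. The standard polymerisation assay actually measures this turbidity at 340 nm. The thickening comes from long filaments entangling, and going straight from ice to 37 °C is the usual way to start assembly.

Denatured tubulin tends to give flakes or an opaque white pellet that resists resuspension. Your glassy pellet and long, gliding filaments show that the prep worked.

Keep the stock at room temperature overnight, wrapped in foil, because ice or the fridge can depolymerise even taxol-stabilised microtubules. Include 10 to 20 µM taxol in all the dilution and motility buffers tomorrow, and give the students cut tips to limit shearing. Flick the tube gently before aliquoting and use the dilution that worked in your test chamber.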